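A frog oocyte loaded with 90 ng of mRNA for the channel polycystin-2 gives no detectable current on day three, when recordings are ordinarily made. By about day seven it does, possibly because enough protein has finally reached the membrane.

Similarly, bacteria burdened by making excess fatty acids can go on forming colonies for days after plating, with different lags in closely related strains. A next-morning count treats the stragglers as dead. In each case, the standard cutoff confuses "not yet" with "never".

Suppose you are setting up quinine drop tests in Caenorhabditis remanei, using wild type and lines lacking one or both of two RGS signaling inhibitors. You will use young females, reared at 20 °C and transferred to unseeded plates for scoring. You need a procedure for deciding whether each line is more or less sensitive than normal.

These lines may change at unequal rates after transfer, and one cutoff would shortchange the slowest. Time off food is your incubation, and the double mutant your likeliest straggler. In C. elegans, rgs-2 and rgs-3 mutants seem defective before turning hypersensitive, which takes 30 minutes in singles and 45 to 60 in the double. Your species may differ, so check before calling a line insensitive. Unlike colonies, responses do not accumulate for a final count, so sample along the way.

1. Assign separate groups of every genotype, wild type included, to 10, 30, 45 and 60 minutes off food.
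2. Start with buffer, 1 mM and 10 mM quinine, scoring at least 40 animals per condition over three days.
3. Subtract the wild-type fraction responding at each dose and time.
4. Add later times for lines that remain low or are rising, then classify them from their full curves.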